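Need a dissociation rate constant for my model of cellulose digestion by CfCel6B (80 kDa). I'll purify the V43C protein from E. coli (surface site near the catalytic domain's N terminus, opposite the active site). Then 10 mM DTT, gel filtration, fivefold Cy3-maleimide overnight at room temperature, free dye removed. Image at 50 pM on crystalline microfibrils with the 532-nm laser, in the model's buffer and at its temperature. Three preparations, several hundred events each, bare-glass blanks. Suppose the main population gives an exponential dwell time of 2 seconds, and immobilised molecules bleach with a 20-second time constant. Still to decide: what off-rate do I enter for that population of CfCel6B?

A spot disappears when the enzyme leaves or its dye bleaches, and these independent rates add. The observed loss rate is 0.50 per second and the bleaching rate is 0.05 per second, so bleaching ends about one event in ten. With the same illumination and buffer for both measurements, the correction is small. Even a twofold underestimate of bleaching would only move the result from 0.45 to 0.40 per second.

The mutation and dye could make the imaged enzyme differ from the wild type. A twofold change in off-rate requires a shift of roughly 1.7 kJ/mol in the barrier to release, which a dye touching the binding surface could supply. Here, however, a label of under 1 kDa sits on an 80 kDa protein, on the face opposite the active site and outside the cellulose-binding module. It has no evident way to disturb either contact, so an effect of that size is unlikely. DTT might also expose native cysteines to labelling, but structural disulfides in a folded protein generally react much more slowly than a surface thiol, and the DTT is removed before the dye is added. Cys43 should therefore carry most of the label.

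Crowding could distort dwell times if one arrival overlapped another. At 50 pM, there are only about 0.03 molecules per cubic micrometre of solution. Even a generous, rough capture rate of 10⁸ per molar per second for each resolvable stretch of fibril gives one arrival every 200 seconds, against a 2-second stay. Overlap and site saturation are negligible, and the blanks account for sticking to glass.

The value to enter is 0.50 − 0.05, or about 0.45 s⁻¹, corresponding to a mean bound lifetime of about 2.2 seconds for the main population on crystalline cellulose under the model's conditions.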